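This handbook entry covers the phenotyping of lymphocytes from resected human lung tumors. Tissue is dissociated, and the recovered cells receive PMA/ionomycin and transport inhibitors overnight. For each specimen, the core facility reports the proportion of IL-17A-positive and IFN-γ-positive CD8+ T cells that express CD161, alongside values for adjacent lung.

1. Keep an unstimulated portion of each digest, because it shows the CD161 frequency without the drugs.
2. Label dead cells, CD3 and CD8, but withhold anti-CD161. Strong activation appears to pull CD161 into the cell, so staining now would undercount positive cells.
3. Treat with Foxp3 fixation and permeabilization buffers to expose internal protein, and block Fc receptors to limit background.
4. Put CD161 clone DX12 in the cytokine cocktail and stain in permeabilization buffer for 30 minutes at 4°C. This is the decisive step, since DX12 still recognizes fixed CD161 and retrieves signal lost from the surface.
5. Wash twice in the same buffer and acquire. Use permeabilized fluorescence-minus-one controls, because processing changes background.
6. Express CD161+ producers as a proportion of all CD8+ producers of each cytokine. State that both surface and internal protein are counted.
7. On the first few specimens, also stain CD161 before fixation, since evidence is sparse and recovery in digests may be partial. Unstimulated results should roughly match, and intracellular staining should shrink the drop after stimulation.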